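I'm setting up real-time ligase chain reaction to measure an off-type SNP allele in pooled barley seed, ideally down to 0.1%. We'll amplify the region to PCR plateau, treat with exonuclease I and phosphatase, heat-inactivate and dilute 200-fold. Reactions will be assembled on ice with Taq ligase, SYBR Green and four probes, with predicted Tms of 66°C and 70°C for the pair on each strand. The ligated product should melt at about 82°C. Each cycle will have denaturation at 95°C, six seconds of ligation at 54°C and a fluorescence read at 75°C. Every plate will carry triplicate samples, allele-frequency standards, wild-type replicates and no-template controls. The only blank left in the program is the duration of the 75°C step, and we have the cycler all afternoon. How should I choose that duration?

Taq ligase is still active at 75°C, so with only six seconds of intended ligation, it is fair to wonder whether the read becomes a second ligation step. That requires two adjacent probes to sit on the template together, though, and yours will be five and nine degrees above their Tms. Is that margin enough when you want one allele in a thousand? A Tm is only the midpoint of melting, and SYBR Green and stacking across the nick can make binding stronger than predicted. Probes in large excess will keep visiting the template, and the ligase need only catch a pair briefly. Nearly all your template is wild type, and any probes wrongly joined on it become a perfect template for later cycles. Extra seconds at 75°C therefore risk bringing the background up earlier, and standards cannot rescue a 0.1% signal once it merges with that background.

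Waiting offers little in return. Unligated probe duplexes melt quickly once the well reaches temperature, while the product should stay mostly paired seven degrees below its melting point.

I'd use the shortest hold that gives a reliable reading on your cycler. Keep the scan settings fixed, since acquisition also counts as time at 75°C, and confirm on the first plate that the 0.1% standard crosses threshold clearly ahead of the wild-type replicates.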